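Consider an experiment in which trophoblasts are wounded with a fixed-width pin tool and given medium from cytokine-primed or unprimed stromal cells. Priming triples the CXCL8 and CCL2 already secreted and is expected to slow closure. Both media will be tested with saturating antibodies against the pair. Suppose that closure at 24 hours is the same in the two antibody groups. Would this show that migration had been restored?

Irregular wounds are a common concern, but the pin tool standardizes them. Notice instead that the intervention also acts on the standard of comparison. If it takes away something the standard needs, two groups can converge because the better one has declined.

Here the antibodies may slow cells in unprimed medium while moving those in primed medium from surplus to shortage. Equal closure would be reported as a rescue although neither group migrated normally, and any dose giving true recovery would be missed.

Trophoblasts appear to need baseline CXCL8 and CCL2 and to be slowed by more, though this response shape is inferred from limited evidence. The goal is therefore to neutralize only the excess. Test 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody and of the combination, in both media, alongside isotype matched for total IgG. Using percentage closure, calculate rescue as (primed with antibody − primed with isotype)/(unprimed with isotype − primed with isotype). Accept the lowest dose that gives a value near one while leaving closure in unprimed medium undiminished.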